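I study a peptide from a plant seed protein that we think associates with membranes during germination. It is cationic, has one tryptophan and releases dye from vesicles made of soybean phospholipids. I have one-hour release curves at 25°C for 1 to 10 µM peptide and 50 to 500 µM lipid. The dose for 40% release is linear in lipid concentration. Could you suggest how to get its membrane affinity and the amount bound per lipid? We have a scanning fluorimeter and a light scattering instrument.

Use the fluorimeter to measure how much peptide stays free. Your line would supply only an apparent partition coefficient, however well it fits. Such values can be severalfold above those from tryptophan emission, perhaps because leakage also depends on insertion and defect formation. At your lipid levels, that could make a mostly free peptide seem mostly bound. The evidence is slim and the cause unproven, so compare the two values yourself instead of applying a correction.

1. Make dye-free samples covering your peptide and lipid ranges as they were before any dilution. Use the same buffer and incubate for an hour at 25°C.

2. Excite at 280 nm and collect full emission spectra with stirring. Subtract a vesicle blank at each lipid concentration.

3. Measure a known concentration of peptide in buffer and fit it with a log-normal band. Expect a peak near 355 nm.

4. Fit every sample with two log-normal bands. Keep the free band's position and width at the reference values and vary only its amplitude. Let all three parameters of the bound band vary. You do not need a fully bound sample.

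5. Obtain free peptide as F = reference concentration × (sample free-band amplitude/reference amplitude).

6. With total peptide P and lipid L, calculate bound peptide per lipid as x = (P − F)/L. The mole-fraction partition coefficient is K = xW/F, where W is about 55.3 M. Use the same units throughout.

7. Confirm that x lies between zero and P/L and that the bound band is blue-shifted, to about 330–335 nm if the tryptophan is buried. Without a shift, this method cannot work. Check for aggregation by dynamic light scattering at these concentrations.

8. Report x and K for each condition and interpolate between them, because K may pass through peaks or dips as either concentration increases.

Keep your leakage line for choosing doses that give 40% release at other lipid concentrations.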